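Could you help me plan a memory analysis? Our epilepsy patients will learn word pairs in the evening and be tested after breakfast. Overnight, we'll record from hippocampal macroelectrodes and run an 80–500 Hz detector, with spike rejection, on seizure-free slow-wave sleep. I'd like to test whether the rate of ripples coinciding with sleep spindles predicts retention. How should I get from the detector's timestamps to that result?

Establish which timestamps are ripples first. Expect about a fifth of pooled detections to peak below 80 Hz, even with steep filtering, so your predictor could mix different rhythms.

After addressing mains noise, measure each event's unfiltered spectral peak between 60 and 500 Hz. I'd begin by setting aside as gamma those showing several regular raw cycles over 12.5 ms and a baseline-corrected low peak, without a distinct peak above 80 Hz. Then count the remaining ripples overlapping spindles per minute, regress retention on that rate, and report spindle-linked gamma separately.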